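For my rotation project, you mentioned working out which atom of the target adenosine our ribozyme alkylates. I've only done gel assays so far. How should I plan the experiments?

I'd digest the product to nucleosides and compare it with authentic standards by LC-MS. The main candidates are N1, N6 and the 2′-oxygen, followed by N3 and N7. All initially give the same mass, so you need retention times and fragmentation.

1. Order standards and book the instrument first, since these take longest. Unusual alkyl groups may need synthesis.

2. Gel-purify about 500 pmol of product, plus a no-cofactor control. Avoid heat and alkali, which can rearrange or destroy adducts. Measure the intact mass before and after the gel. A 10 Da drop suggests N3, whose adducts can ring-open with water and then lose a formyl group, almost completely for propargyl but only partly for methyl or allyl.

3. Meanwhile, get clues from gels. A strong primer extension stop suggests N1 or N3, while a gap in an alkaline hydrolysis ladder indicates the 2′-oxygen.

4. Digest 100 pmol with nuclease P1, snake venom phosphodiesterase and alkaline phosphatase, then run LC-MS/MS. Search at the expected mass, and 18.01 Da above and 9.98 Da below it for opened N3 products, which UV can miss. If the group stays on adenine after ribose loss (132 Da), it's on the base. Co-inject each standard to find the match.

5. Heat another portion at about pH 10 and 60 °C for an hour or two. Conversion to the N6 isomer, the Dimroth rearrangement, is strong evidence for N1.

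If standards are unavailable, test substrates with deaza or 2′-deoxy adenosine at the target, remembering that lost activity can also reflect poor binding. NMR is definitive but needs far more material. Practise the digest on unmodified RNA before using your product.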